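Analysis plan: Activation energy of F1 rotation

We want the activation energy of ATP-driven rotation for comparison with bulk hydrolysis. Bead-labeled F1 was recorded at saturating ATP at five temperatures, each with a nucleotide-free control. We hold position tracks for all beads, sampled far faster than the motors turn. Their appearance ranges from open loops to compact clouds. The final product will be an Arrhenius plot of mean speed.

Nonrotational noise puts equal power, on average, into clockwise and counterclockwise frequencies, whereas a motor adds power to one side. This reveals rotation even inside a compact cloud.

Restricting analysis to open loops could discard most rotors and favor slow ones. If that bias varied with temperature, it would distort the Arrhenius slope. Unwrapping angles from clouds would also understate speed, since false center crossings erase turns.

After excluding doublets and tracking jumps, we will therefore calculate forward and reverse power, F and R, from x + iy. The score sum(F − R)/sum(F + R) will run from the lower of 10 Hz or 5% of typical speed to half the frame rate. Speed will be the center of a Gaussian fitted to F − R over the longest unpaused run. Initial acceptance minima are 0.15 for the whole track, 0.2 for that run, and 80% of the difference area under the Gaussian. We will raise these until controls almost never qualify.

The slope of ln(mean speed) against 1/T, multiplied by minus the gas constant, gives the activation energy. Because the selection effect's size is poorly established, we will also compare loops and clouds spectrally at every temperature.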